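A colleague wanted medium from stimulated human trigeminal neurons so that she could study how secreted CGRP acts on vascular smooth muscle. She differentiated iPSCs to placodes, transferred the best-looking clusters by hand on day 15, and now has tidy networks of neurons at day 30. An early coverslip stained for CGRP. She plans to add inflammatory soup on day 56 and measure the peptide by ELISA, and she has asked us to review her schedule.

The schedule is reasonable, but these neurons will probably supply little CGRP. Isolated placodes turn non-peptidergic even when they stain for it early, because the flat cells left behind seem to maintain that identity. She should start another batch and, near day 15, dissociate placodes and flat cells together with Accutase. The suspension goes onto Matrigel at 200,000 total cells/cm², with 2 µM forskolin in the maturation medium. Support for this approach is still slim, so she should compare soup with vehicle by ELISA at day 55 or later before collecting in bulk.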